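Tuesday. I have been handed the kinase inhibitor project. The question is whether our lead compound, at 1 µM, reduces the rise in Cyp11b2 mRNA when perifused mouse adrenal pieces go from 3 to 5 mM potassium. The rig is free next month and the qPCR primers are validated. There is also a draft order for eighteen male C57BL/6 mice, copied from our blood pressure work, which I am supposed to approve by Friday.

Before I can measure inhibition, I need tissue that responds, and that makes the order my biggest decision. Ninety minutes at 5 mM should about double the transcript in female pieces, but male pieces are likely to stay flat. I could use all eighteen mice and learn nothing about the compound. I am changing the order to eight-week-old females.

It is tempting to argue that males raise aldosterone perfectly well on high-potassium food. They do, but an intact mouse may supply signals that my chambers lack. The mechanism is unknown and the male evidence is sparse, so if we need males later, I will work out their stimulus with females running beside them.

I will budget six mice each for vehicle, compound and 10 nM tacrolimus, my control for complete blockade. The night before collection, they go onto a diet below 0.02% potassium. I cannot say that this is essential, since it has not been tested separately, but I will keep it as part of the working recipe.

On the day, I will clear off the fat and quarter both adrenals, keeping each gland in its own chamber. Carbogen-gassed medium will run at 0.15 mL/min and 37°C. Both chambers get 30 minutes at 3 mM K+ and then an hour of treatment. One moves to 5 mM for 90 minutes while the other stays at 3 mM, with treatment continuing in both.

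For each mouse, I will subtract the control gland's reference-normalized Ct from the stimulated gland's. I will compare groups on that ΔΔCt and plot 2^(−ΔΔCt).

A few extra females must go first, with vehicle only. I want ΔΔCt near −1. Their standard deviation s sets my final group size, about 16s²/d² for 80% power to detect d cycles. If they are flat, I will check sex and feeding records before touching potassium or timing.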